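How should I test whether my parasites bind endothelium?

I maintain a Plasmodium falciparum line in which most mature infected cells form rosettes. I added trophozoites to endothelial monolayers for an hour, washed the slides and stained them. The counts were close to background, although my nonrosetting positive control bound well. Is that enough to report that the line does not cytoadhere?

Not yet. Rosettes probably shield the infected cell's surface, so a short assay can miss adhesion. Add unpurified rings and leave them overnight, letting them reach the endothelium before the adhesin PfEMP1 appears. Then wash by gravity, because the attachment is weak.

Mature stages are hard to rescue. Broken rosettes reform immediately, magnetically purified infected cells aggregate with each other, and heparin can block adhesion itself.

1. Seed endothelium on fibronectin-coated eight-well slides at least 48 hours ahead, aiming for over 70% confluence.
2. Confirm at least 60% rosetting in the preceding cycle, since rings do not rosette.
3. Add 500 µL of synchronized rings per well, at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium.
4. Incubate overnight at 37°C in 5% CO₂. Use pilot smears to confirm normal growth and stop at pigmented trophozoites.
5. Remove the chambers and rest the slide face down on small supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Even jar washing can dislodge bound cells.
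6. Fix in 2% glutaraldehyde for an hour and stain with Giemsa. Most uninfected rosette partners will be lost.
7. Count at least ten preselected fields and divide total bound infected cells by total area in mm². Binding is clustered, so add fields if the estimate is unstable.

Immunostain bound cells for the rosetting PfEMP1 variant to exclude a nonrosetting minority.

The evidence comes mainly from one line and other labs' results are mixed, so compare ring and trophozoite starts yourself. Run binding and nonbinding nonrosetting controls from both stages, with identical washes. Even a clear positive does not establish sequestration in vivo.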